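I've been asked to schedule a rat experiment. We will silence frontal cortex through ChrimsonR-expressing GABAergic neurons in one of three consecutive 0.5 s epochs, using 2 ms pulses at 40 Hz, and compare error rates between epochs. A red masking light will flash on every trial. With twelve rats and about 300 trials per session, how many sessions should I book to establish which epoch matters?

The rats might see the laser, but the masking light already addresses that. My sample size calculation, though, would treat three adjacent time windows as separate treatments. Suppression imposed through a circuit's inhibitory cells can outlive its trigger by far more than molecular decay times imply, for reasons not established, so neighboring treatments may overlap.

If that happens here, light in the first epoch also disables part of the second. I would find a role too early in the trial, and extra sessions would only make me more confident of the mistake.

In mouse motor cortex, about 10 Hz (2 ms, 2 mW) can give complete silencing with this method, and faster trains can spill into the next epoch. For rats that is only a suspicion, so the first booking will be awake optrode recordings at the cohort's expression time. I'll run 5, 10, 20 and 40 Hz, about 20 trains each, measuring suppression and recovery. I want the lowest rate that nearly abolishes firing and releases it early in the next 0.5 s. Then I'll pilot that rate and calculate sessions from its effect size.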